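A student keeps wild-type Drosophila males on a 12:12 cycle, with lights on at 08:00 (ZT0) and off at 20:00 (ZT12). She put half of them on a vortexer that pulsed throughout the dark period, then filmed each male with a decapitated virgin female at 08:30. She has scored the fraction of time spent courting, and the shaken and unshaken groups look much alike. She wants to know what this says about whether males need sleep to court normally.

A shaken male's score can reflect how long he was kept awake, when this happened, and how much he was jostled. The design follows from these three influences.

Begin with duration and timing, which decide whether a deficit appears. Shaking from ZT12 to ZT0 leaves morning courtship roughly intact, so her result is expected even though sleep loss can suppress courtship. Moving those 12 hours to ZT16-ZT4 reduces courtship, and 16 hours impairs it severely. Dawn arousal might hide moderate sleep pressure, but that is untested.

She should therefore cross two durations with two end times: ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4. She can shake about 24 males per group for 15 seconds per minute and begin a 10-minute assay 30 minutes after stopping. Each end time needs undisturbed controls. A later window also means a later test, so those two effects remain entangled.

Next, lengthening the window adds jostling, because:

Total shaking = window length × fraction of time shaking.

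For ZT12-ZT4, this is 16 × 15/60 = 4 hours. Fitting that total into 8 hours requires a fraction of 4/8, or 30 seconds per minute. Keeping the same end time gives ZT20-ZT4, or 04:00 to noon. Shaking the previous day would instead allow overnight recovery. If total jostling explains the deficit, the matched groups should court equally poorly. Much stronger courtship after the short window implicates prolonged sleep loss.

Finally, lost sleep need not mean high sleep need. She should measure both loss and rebound in parallel males, with rebound equal to sleep after shaking minus sleep during the same hours before deprivation. She should also confirm that the males still walk, even if slowly.

These expectations rest on one strain tested in small chambers with decapitated females, so she should pilot them and state each conclusion with its schedule.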